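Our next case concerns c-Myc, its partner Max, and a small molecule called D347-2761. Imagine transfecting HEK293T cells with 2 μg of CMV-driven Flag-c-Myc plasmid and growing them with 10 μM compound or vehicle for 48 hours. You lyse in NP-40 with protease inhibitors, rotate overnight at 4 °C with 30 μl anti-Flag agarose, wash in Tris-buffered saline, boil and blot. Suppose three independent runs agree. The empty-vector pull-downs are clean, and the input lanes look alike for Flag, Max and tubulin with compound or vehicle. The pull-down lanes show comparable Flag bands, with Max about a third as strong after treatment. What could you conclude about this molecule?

Let's start with what we measure, which is how much endogenous Max comes down with a given amount of Flag-c-Myc. That ratio falls to about a third with treatment, and the clean empty-vector lanes tell us that Max is being recovered through the bait.

Could we simply have less protein to work with? Forty-eight hours is a long exposure, c-Myc turns over quickly, and a compound could lower its expression, destabilize Max or make the cells sick. To explain our result that way, though, we would need something like a threefold loss of captured bait or available Max, and we would see that on these blots. The Flag, Max and tubulin inputs match, and the beads carry comparable Flag, so we can set that explanation aside.

Next, what happens during the night in lysate? Complexes can come apart and re-form, and lysis dilutes the compound. Both samples get the same handling, however, and losing a reversible inhibitor would tend to let Max rebind, shrinking the difference. That makes the exact fraction an imperfect measure of dimers in living cells, but it gives us little reason to doubt the direction of the effect.

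So we can conclude that treating these cells with 10 μM D347-2761 for 48 hours reduces the association of tagged c-Myc with Max, by roughly two thirds as measured in this pull-down, without appreciably lowering either protein. That supports the molecule acting as an inhibitor of c-Myc/Max complex formation or stability. The experiment doesn't tell us whether it binds either partner directly or acts through something else in the cell. If we wanted to make that further claim, we would test binding and dimerization with purified proteins.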